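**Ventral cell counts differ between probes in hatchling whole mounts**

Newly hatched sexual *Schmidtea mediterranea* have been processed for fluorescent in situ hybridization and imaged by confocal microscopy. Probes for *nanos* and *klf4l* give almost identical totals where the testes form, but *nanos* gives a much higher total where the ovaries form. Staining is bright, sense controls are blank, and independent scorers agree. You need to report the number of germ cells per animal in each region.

**Likely cause:** Neither probe alone gives the female total. Around 60% of anteroventral *nanos*-positive cells have no *piwi-1* and are probably somatic, which inflates the count about 2.5-fold. They truly express *nanos*, so controls look normal. Meanwhile, *klf4l* labels only a little over half of the female germ cells. Male counts are essentially unaffected.

**Remedy:** Define germ cells by coexpression of *nanos* and *piwi-1*.

1. Detect the two transcripts in different channels and counterstain with DAPI. Keep both probes, since *piwi-1* also labels neoblasts.
2. Acquire stacks of the anteroventral and dorsolateral regions. Score them separately and leave out the eyes.
3. Assess each channel on its own, then accept a cell only if both signals encircle one nucleus in an individual section. Projections can merge adjacent cells.
4. Verify that *piwi-1* appears in nearly all dorsolateral *nanos* cells, in *klf4l* cells if labeled, and in neoblasts at the scoring depth. If it does not, improve detection before excluding anything.
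5. Report double-positive cells per animal, and list cells with only *nanos* outside that total.
6. Use *klf4l* solely to subdivide the accepted cells. Accepting either *nanos* or *klf4l* leaves the excess in place.

**If you cannot repeat the experiment:** Multiply each regional *nanos* count by the fraction that coexpresses *piwi-1*. Ideally, obtain that fraction from a few animals of the same age, with uncertainty calculated across animals. Failing that, use 0.4 for female and 1.0 for male counts in one-day-olds, and mark the values as estimated.

**Cautions:** Support for these defaults is narrow, and they do not carry over to other ages, asexual animals or other species. The excluded cells may be neurons, but only their position suggests this. In juveniles and adults, ventral yolk progenitors carry all three markers, so score by anatomy as well.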